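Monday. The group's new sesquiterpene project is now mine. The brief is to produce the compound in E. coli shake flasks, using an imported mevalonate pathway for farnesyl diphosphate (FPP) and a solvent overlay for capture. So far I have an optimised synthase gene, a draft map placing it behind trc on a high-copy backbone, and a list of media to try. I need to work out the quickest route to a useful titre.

The media can wait, because richer broth is unlikely to help much if the cells cannot use the FPP they already make. That draft map looks strong, yet it may deliver too little synthase. FPP would then build up and slow mevalonate kinase, so extra enzyme probably helps me twice.

I should settle the promoter first and let it dictate the strain. I want T7 driving only the synthase on a ColE1-type backbone, so I need a DE3 lysogen. The upstream genes belong on medium-copy p15A under lacUV5.

Could I just add more IPTG instead? It induces both modules, so it cannot balance them independently. I will still try a few doses, with the trc design running beside mine in an otherwise identical strain, and sample daily for three days.

I might get threefold, or only a fifth more. The evidence is too narrow to predict which. If titre stalls with FPP high, I will look at folding or slow catalysis. If it stalls with FPP low, I will look at supply or expression burden.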